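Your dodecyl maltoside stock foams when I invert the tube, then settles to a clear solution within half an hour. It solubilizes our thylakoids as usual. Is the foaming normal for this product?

Yes, that's normal. Dodecyl maltoside is a surfactant, so its solutions foam readily when inverted. A stock that settles clear and solubilizes your thylakoids as usual is fine to keep using.

For easier handling, swirl or roll the tube gently, and spin it briefly if you need the bubbles gone sooner. Pipette slowly from below the surface, or use reverse pipetting, to keep volumes accurate. Avoid vortexing once it is mixed with membranes, because proteins can denature in foam. For longer storage, keep aliquots at -20 °C and mix them fully after thawing.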